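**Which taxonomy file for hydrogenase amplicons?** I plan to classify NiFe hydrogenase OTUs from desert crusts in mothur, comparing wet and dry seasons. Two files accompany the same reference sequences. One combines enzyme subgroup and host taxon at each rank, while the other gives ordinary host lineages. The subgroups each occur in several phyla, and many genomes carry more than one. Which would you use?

**Best answer.** Your gene families cut across their owners' classification. A method that learns names from sequence resemblance struggles with that arrangement, probably because lookalike references pull its votes towards different names.

With host lineages alone, an OTU that clearly belongs to one subgroup could end up as unclassified Bacteria, hiding a seasonal switch between enzymes. I'm extrapolating from nrfA, so treat this as a suspicion.

Start with the combined file. Make sure that subgroups were assigned per gene copy from a protein tree, and that the prefix appears on every rank, including `SubgroupX_Bacteria`, where votes can collect without an agreed phylum. Run both files once at the same cutoff. The combined one should leave fewer OTUs with no informative label. If it does, and held-out references classify correctly, report subgroup plus deepest supported taxon.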